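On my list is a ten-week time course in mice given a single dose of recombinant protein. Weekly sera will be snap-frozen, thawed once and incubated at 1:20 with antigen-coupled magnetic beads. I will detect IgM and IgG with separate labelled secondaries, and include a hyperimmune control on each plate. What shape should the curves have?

I expect a rise and a decline, but my detector has to reach its target amid everything else in the sample. Neighbouring substances can mask a target, so the smallest amounts register as nothing. In seawater extracts, negatively charged surfactants conceal positively charged ones from a dye, probably by pairing with them.

Snap-freezing preserves complement, which probably gets between bound antibody and my secondary. My curves could be too low and too narrow, suggesting a late, brief response, even while the hyperimmune control passes.

The loss can be two- to tenfold, and although further dilution may restore abundant IgG, it will not reliably recover weak IgM. Since experience elsewhere is mixed, I will first test early, peak, late and negative sera with and without 30 minutes at 56°C, from 1:20 to 1:160. A heated-to-unheated ratio clearly above that of the negatives would indicate interference. In that case I will heat every sample once, begin at 1:20, and set each isotype's cutoff at the mean plus three standard deviations of about 25 heated negatives.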